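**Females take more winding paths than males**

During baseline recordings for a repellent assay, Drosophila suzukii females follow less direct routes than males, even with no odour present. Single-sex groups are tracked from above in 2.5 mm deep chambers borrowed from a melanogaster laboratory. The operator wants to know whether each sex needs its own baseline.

These chambers are shallow for such large flies, especially the females. Ceilings can distort walking unequally without stopping it.

The 3 mm recommendation comes from melanogaster alone, so film replicate groups of each sex at 3 mm and, say, 4 mm. For each metric, separating edge and centre, calculate d = (mean at 3 mm − mean at 4 mm) / the larger standard deviation. Regress female d on male d. Large shifts, or a slope far from one, favour more headroom before setting baselines. Per-video averages should tolerate extra identity swaps, but hand-check a few.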